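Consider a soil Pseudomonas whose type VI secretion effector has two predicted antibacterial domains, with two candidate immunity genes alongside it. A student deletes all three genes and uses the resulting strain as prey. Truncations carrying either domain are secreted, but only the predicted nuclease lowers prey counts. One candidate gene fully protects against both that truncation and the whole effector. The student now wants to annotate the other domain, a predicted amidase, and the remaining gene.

The usual reading calls both inactive, but a species can resist its own delivered, functional domain even without immunity, which hides the immunity protein too. Repeat the mapping in a second species, such as laboratory E. coli, after checking that periplasmic expression of the amidase harms it. Delete the attacker's native antibacterial effectors, whose killing would mask the result, and confirm that secretion persists. Then deliver each truncation to prey carrying neither, either or both candidates. Assign a pair when just one gene protects. Such resistance has few documented examples, so test for it directly.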